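## Thiols inflate FRAP readings of phenolics

In the ferric reducing antioxidant power (FRAP) assay, a phenol mixed with a small thiol reads far above the sum of their separate readings, even when the thiol barely responds alone. A twofold molar excess of thiol roughly doubles the signal, and in an extreme pairing raises it nearly fivefold. The relative excess is largest when phenol is scarce. The effect occurs in gallic acid with cysteine, homocysteine or N-acetylcysteine, and in caffeic acid with cysteine.

Subtracting a thiol-only blank therefore still leaves you overestimating phenolics. Watch for this whenever samples contain both kinds of compound, especially if thiol levels differ between samples or a mixture looks synergistic.

## The excess needs free thiol

Binding the thiol with mercury(II) removes the excess, but the reaction responsible is unknown. One possibility is overoxidation through thiol addition to quinones and redox cycling. Alternatively, the phenol may relay electrons from thiol to iron, revealing real reducing capacity that FRAP otherwise misses. Either way, the reading overstates the phenolics.

## Mask the thiol or switch to CUPRAC

**For phenolics alone,** add 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent. This brings readings within about 10% of the phenol alone. Half an equivalent masks incompletely, while exceeding 2.5 causes turbidity. Mercury is highly toxic and requires hazardous-waste disposal.

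**For a total,** use the copper-based CUPRAC assay, which is additive within 5% with small thiols. Mix 1 mL each of 10 mM copper(II) chloride, 7.5 mM neocuproine and 1 M ammonium acetate with 2 mL of sample. Read at 450 nm after 30 minutes.

## ABTS, proteins and real samples

The ABTS assay deviates less than FRAP, by up to a third in either direction. Ten moles of mercury(II) per mole of small thiol reduce that error, though less consistently. Mercury does not correct ABTS deviations with proteins. With proteins, CUPRAC needs pH 7 urea buffer instead of ammonium acetate to prevent precipitation, and its deviations, usually below 10%, can approach 20%.

These figures apply to prepared mixtures, with FRAP read at six minutes. Other phenol–thiol pairs, foods, extracts and biological fluids may differ in both the excess and the success of the remedies, so check them.

## Spike with cysteine, then choose

Run FRAP on your sample, on cysteine at your expected thiol level (or about 6 µM final), and on both together at the same final concentrations. If the mixture exceeds the sum by more than about 10% and your samples could contain free thiols, stop using unmasked FRAP. Choose mercury masking for phenolics or CUPRAC for the total, and repeat the spike to confirm the remedy.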